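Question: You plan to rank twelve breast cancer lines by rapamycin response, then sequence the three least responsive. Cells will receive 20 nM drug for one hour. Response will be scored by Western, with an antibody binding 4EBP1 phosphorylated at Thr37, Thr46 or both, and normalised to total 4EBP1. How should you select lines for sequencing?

Model answer: The ranking rests on a number that merges distinct populations. If they change in opposite directions, the number barely moves. Antibiotic-treated bacteria illustrate this: individual cells' Raman spectra can shift opposite ways, so their average makes a susceptible culture seem resistant.

Here the populations are doubly and singly phosphorylated 4EBP1. Rapamycin can deplete the first while increasing the second, so we might sequence lines that respond well.

A flat band from this antibody does not establish resistance. Before selecting, digest 100–200 µg of each lysate, keeping both sites on one peptide, and add equal amounts of heavy standards for each form to every digest. Capture with the same antibody and measure each form against its standard by mass spectrometry. Correct for total 4EBP1, and sequence the lines in which both forms change least.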